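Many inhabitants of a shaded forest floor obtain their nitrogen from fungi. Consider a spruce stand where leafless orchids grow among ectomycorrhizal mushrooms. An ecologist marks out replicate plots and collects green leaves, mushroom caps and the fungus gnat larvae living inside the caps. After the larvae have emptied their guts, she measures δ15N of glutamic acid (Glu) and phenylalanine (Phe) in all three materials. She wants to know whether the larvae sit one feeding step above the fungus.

Trophic position (TP) calculations assume that Phe passes from food to consumer with little isotopic change. That assumption fails when the consumer is a plant living on fungi. Its Phe can lie some 10–20‰ above the fungal value while its Glu hardly moves, probably because plants deaminate Phe to make phenylpropanoids. Such a plant looks autotrophic by subtraction, so each amino acid must be compared separately with green neighbours and the fungus.

Here the consumers are insects, which lack that pathway, and the orchids are no part of the sampled food chain. Larval Phe should remain near the dietary value while Glu rises by 7–8‰. The standard calculation therefore applies.

1. For each sample, calculate TP = (δ15N of Glu − δ15N of Phe + 8.4)/7.6 + 1.
2. Confirm that leaves fall near 1 and mushrooms at roughly 2–3.
3. Subtract each mushroom's TP from that of its larvae.
4. Report the mean difference and its uncertainty across plots.

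A difference close to 1 places the larvae one step above the fungus.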